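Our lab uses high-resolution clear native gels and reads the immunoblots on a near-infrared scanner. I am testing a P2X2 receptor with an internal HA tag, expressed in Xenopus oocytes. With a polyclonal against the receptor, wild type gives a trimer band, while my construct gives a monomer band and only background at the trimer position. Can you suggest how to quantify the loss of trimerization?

Establish that there is a loss first. Your scanner measures bound antibody, and on clear native blots, too, a polyclonal may bind tagged monomers well yet miss trimers whose epitopes are altered or buried. Load one extract on duplicate gels and probe for receptor and HA separately, optimizing each antibody for native blots. Anti-HA may also miss trimers, so record ATP-evoked currents against wild-type and uninjected oocytes. A specific trimer band or receptor-specific current indicates some assembly. Monomers alone with both probes, plus reduced current, support a defect, but intensities cannot reliably quantify it.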